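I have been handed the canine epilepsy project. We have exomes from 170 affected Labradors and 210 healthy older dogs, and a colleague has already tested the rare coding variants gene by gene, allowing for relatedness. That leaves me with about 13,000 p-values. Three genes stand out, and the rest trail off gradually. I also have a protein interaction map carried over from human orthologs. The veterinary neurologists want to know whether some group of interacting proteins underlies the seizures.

HotNet2 suits this question, and my main decision is which genes get heat. I should think of it as picking connected genes out of a shortlist. Too little heat spreads to rescue a gene that starts cold, and the wrong answers will mostly be null genes that I put in myself.

My instinct is to require a false discovery rate (FDR) below 0.05, but that would add little to the three genes we already have, and the software may refuse fewer than 20. A generous top 50 or 100 could leave more than half the reported genes false. Cutting at a bend in the local FDR curve is too erratic. I need a list that reaches past significance and then stops soon.

1. I will sort all m p-values from smallest to largest and calculate q(i) as the minimum of m × p(j)/j over ranks j ≥ i.
2. Among genes on my interaction map, I will keep those with q < 0.5.
3. If fewer than 20 qualify, as I expect, I will take the 20 mapped genes with the smallest p-values, significant or not. A weak test still puts many causal genes near the top.
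4. I will assign those genes a heat of −log p, set the rest to zero and run HotNet2.
5. I will report all four values of the edge threshold δ, since there is no accepted way to pick one, and mark the genes that persist.

With this few dogs, even a significant subnetwork may carry passengers, so I will read each member's variant evidence. Strong hits without connected partners get their own table.

Twenty is a practical floor resting on human simulations, and my map is borrowed. As a check, I can shuffle disease labels in a way that respects relatedness, repeat everything including selection, and see how often similar subnetworks appear.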